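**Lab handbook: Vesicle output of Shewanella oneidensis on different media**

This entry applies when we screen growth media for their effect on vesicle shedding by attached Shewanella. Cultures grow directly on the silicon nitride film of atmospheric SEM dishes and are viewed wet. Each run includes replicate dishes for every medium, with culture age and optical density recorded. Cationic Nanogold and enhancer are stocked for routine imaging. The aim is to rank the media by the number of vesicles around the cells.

A quick ranking from gold-labeled dishes could score a productive medium as nearly vesicle-free. Cells look sharp, but vesicles stay faint, probably because surface labeling deposits too little metal on them. Their lipid needs its own stain, a modified NCMIR sequence, which makes steps 4–8 the heart of this procedure.

Set aside two days. Work in a fume hood, at room temperature except where noted. Follow steps 2 and 4–8 with three 3-minute distilled water washes.

1. Preserve the cells for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. Outline them with 6 µM cationic 1.4 nm Nanogold for 20 minutes, wash with water, and gold-enhance for 10 minutes.
3. Exchange into the staining buffer, 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
4. Load the membranes with metal using 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
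5. Provide anchors for more osmium with filtered 1% thiocarbohydrazide for 20 minutes.
6. Build the second layer with 2% aqueous osmium tetroxide for 30 minutes.
7. Raise contrast with 2% aqueous uranyl acetate overnight at 4 °C.
8. Strengthen it with 0.4% lead citrate for 2 minutes.
9. Cover with about 10 mg/mL glucose to scavenge radicals, and image at 30 kV, up to about 20,000×.
10. Record vesicles per cell and per 100 µm², since cell coverage varies.

Support for this stain is qualitative and comes from another species, so check purified Shewanella vesicles with and without it. Stain each uninoculated medium to identify precipitates, and verify budding by negative-stain TEM. Only material within roughly 2–3 µm of the film is visible, so ranking total release also requires a supernatant measurement.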